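Radioactive pyrophosphate goes into the tube, and labelled ATP should come out. That is how we screen domains that activate amino acids for peptide assembly. But labelling requires the reverse reaction, which is probably why a functional domain can score nothing. Trapping its forward product reveals it.

Immunologists have a similar problem. A T cell that recognises healthy cells may release its granules while making hardly any of the cytokine TNFα, probably because cytokine production needs a stronger stimulus. In both fields the signal asks more than the question does, so real positives disappear.

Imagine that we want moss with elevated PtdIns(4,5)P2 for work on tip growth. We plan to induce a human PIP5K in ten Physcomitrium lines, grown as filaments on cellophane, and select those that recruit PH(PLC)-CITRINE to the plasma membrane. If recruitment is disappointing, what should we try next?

Making lipid is our forward reaction, or our recognition. Attracting the sensor is the additional demand, so productive moss might go in the bin. That is only a suspicion in moss, but in Arabidopsis roots this sensor can remain cytosolic while the kinase drives PtdIns(4,5)P2 far upward. The cause is undetermined.

So next we assay the product itself in all ten lines. We label triplicate induced and mock cultures with ³²P, alongside the parent, and separate the lipids chromatographically. We keep lines where PtdInsP2 and its ratio to PtdInsP climb beyond the parent's response. Then we look for a PtdIns4P sensor departing from the membrane, as secondary evidence.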